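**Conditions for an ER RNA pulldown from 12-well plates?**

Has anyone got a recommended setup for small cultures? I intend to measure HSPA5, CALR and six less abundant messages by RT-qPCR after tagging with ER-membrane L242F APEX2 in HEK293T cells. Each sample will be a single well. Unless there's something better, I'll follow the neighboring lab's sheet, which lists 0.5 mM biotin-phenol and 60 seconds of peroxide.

**Best answer**

Order biotin-aniline and use it at 5 mM. The dose on that sheet comes from protein labeling and limits RNA recovery in your cell line, which matters with wells that small. Concentrated biotin-aniline pulls down more RNA while off-target recovery changes little. Don't substitute 5 mM biotin-phenol, because its extra yield comes with substantially more stray RNA. Ten seconds of peroxide also gets you almost everything that sixty would. For each well, load 5 mM biotin-aniline (30 minutes, 37°C), add 1 mM peroxide for 10 seconds, quench, and go directly into TRIzol.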